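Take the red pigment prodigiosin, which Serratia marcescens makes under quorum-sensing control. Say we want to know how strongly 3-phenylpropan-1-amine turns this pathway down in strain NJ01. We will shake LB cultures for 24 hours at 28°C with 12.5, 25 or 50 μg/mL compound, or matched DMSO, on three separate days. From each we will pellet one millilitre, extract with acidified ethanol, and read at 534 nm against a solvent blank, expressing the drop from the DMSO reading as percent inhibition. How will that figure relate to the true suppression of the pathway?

If this percentage turned out to be wrong despite tidy DMSO controls and blanks, where would I look? I would start with the pellet, because one millilitre is a fixed volume, and fewer cells would give less pigment without any change in signalling.

To fake 50% inhibition, though, the compound would have to roughly halve the biomass at 24 hours. Its molecular weight is about 135, so these doses are about 0.09 to 0.37 mM. A small, simple amine like this would generally need millimolar concentrations to disturb membranes or internal pH enough to stop growth, and Serratia has a robust outer membrane and efficient efflux. By 24 hours in shaken LB, the cultures should also have spent hours in stationary phase, allowing a slightly delayed one to catch up. I can't exclude a small loss of yield, but a large one seems unlikely.

Next I wonder about pH, since the compound is a base and prodigiosin's production and colour both respond to pH. However, less than 0.4 mM amine is small beside the buffering from LB's peptides and the ammonia the cells release themselves. Acidified ethanol then puts the pigment into the same protonated form in every sample, and the amine itself does not absorb at 534 nm.

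I therefore expect percent inhibition to be a fair approximation of how far the pathway's pigment output has been turned down, with no large inflation from killing or slowed growth. Reading turbidity at harvest, near 700 nm to avoid the pigment, would document that and allow any small correction. I would report it as inhibition of quorum-controlled prodigiosin production at 24 hours, since it measures the accumulated product and does not identify which step the compound acts on.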